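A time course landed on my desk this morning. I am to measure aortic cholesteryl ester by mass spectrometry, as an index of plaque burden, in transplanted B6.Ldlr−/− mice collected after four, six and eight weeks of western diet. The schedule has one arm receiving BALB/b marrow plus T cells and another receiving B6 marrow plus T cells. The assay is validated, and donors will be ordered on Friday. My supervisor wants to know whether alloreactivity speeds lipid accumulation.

What would different slopes tell me? Much of that ester sits in macrophages, and those will come from the donor. BALB mice resist atherosclerosis while B6 mice are prone to it. The BALB/b curve could therefore rise more slowly even with alloreactive T cells pushing it upward. Neither extra time points nor a precise assay would separate those influences.

So before Friday I need to request a BALB/b marrow-only arm at every harvest. It should have little graft-versus-host disease and the same macrophage genetics. My main result will be the BALB/b slope with T cells minus the BALB/b slope without them.

I also want B6 marrow alone, so that I can do the same subtraction for B6. Its only job is to tell me whether matched T cells speed things up too. I will test the difference between those two slope changes, and save plasma in case cholesterol explains it.

Other groups' results are inconsistent, so I cannot assume the donor effect appears in our mice. Plotting the two marrow-only curves together will let me check.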